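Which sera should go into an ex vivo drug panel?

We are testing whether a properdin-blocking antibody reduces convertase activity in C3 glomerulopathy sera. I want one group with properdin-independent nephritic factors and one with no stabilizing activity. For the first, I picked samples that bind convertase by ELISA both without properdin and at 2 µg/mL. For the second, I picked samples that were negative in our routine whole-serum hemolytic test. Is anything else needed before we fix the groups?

Yes, both groups need retyping, because either could contain properdin-inhibited antibodies. These stabilize the convertase in serum only when properdin is unavailable, which is the condition your drug creates. They look negative in whole serum, yet often clear an ELISA cutoff at 2 µg/mL properdin. Let function decide membership.

1. Replenish C3 by combining each sample with an equal volume of normal serum. Build convertases on rabbit erythrocytes under C5 blockade, then develop lysis in a separate incubation.
2. Collect parallel time courses with and without a properdin inhibitor, such as Salp20 at 6.25 µg/mL of undiluted serum.
3. Read each arm after its control falls to background. Expect to use 30 and 40 minutes with properdin active, but 50 and 60 minutes with it blocked.
4. Divide mean lysis at those times by the matching normal pool's value from that run. Set each arm's cutoff at the healthy donors' mean ratio plus three standard deviations. Inspect for outliers, because healthy people can carry inhibited activity.
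5. Put samples positive in both arms in your independent group, and those negative in both in your comparison group. Keep inhibited samples (positive only when blocked) and dependent samples (positive only when unblocked) apart.
6. Verify with purified immunoglobulin in properdin-depleted and normal serum. Compare magnitudes, as inhibited antibodies may act weakly in normal serum once purified.
7. Titrate properdin during ELISA convertase assembly, covering zero, 0.5–4 µg/mL and preferably higher. Subtract each sample's C3b-only signal, normalize to zero properdin, and fit a three-parameter logistic curve. Compare the half-maximal inhibitory concentrations and their confidence intervals with typed references. Lower values support the inhibited type, but no threshold is validated.

Any inhibited sera deserve their own group, since your drug might unmask their activity. Whether that happens in treated patients has not been shown.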